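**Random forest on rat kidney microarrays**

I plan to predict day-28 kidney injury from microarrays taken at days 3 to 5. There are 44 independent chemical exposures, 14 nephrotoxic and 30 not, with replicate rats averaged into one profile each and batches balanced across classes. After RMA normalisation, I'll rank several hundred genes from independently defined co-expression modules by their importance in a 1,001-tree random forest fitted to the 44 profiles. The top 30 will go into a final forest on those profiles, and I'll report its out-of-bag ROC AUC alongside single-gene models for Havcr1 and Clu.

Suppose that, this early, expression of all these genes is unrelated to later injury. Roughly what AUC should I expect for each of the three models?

Under the stated assumption, the profiles contain no information about injury. Averaging replicates and balancing batches prevent two kinds of leakage, and RMA does not use the labels. Even so, with 14 positives and 30 negatives, each gene's AUC scatters around 0.5 with a standard deviation of about 0.09. Among several hundred genes, some will reach roughly 0.7 to 0.8 in one direction or the other by chance.

The first forest keeps those lucky genes and discards the rest, using all 44 labels. The final forest then scores each exposure with trees that omitted it, but that exposure has already helped choose the 30 genes. Its label therefore reaches its own prediction. The bias is large because many chance associations are combined. Correlation within modules reduces it somewhat, while adding trees does not.

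Havcr1 and Clu were named in advance and bypass this selection, so the comparison unfairly favours the forest.

The forest's out-of-bag AUC should be roughly 0.75 to 0.9, although its true performance on new exposures is 0.5. Havcr1 and Clu should each give about 0.5, give or take 0.1. Repeating the ranking and selection inside each fold of an outer cross-validation would bring the forest back to about 0.5.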